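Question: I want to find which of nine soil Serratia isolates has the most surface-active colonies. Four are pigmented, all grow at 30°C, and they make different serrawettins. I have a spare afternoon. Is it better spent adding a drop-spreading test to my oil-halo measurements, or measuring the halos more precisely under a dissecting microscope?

Best answer: Your compounds differ, so they may settle in different places, and a signal that depends on location can exaggerate some samples. Healthy green monkeys look leaky-gutted on stains for bacterial material, possibly because their gut tissue retains it. Your halos could instead flatter compounds that move away, making you overlook an active colony.

Add the drops, since precision won't cure that. Staphylococci can be misranked by halos, seemingly because their less soluble surfactants stay at the colony. Whether your Serratia are needs checking. Scrape unsprayed colonies into 500 µL of water each, vortex, and measure 20 µL drops on Parafilm after one minute, beside water and 1% SDS. If the rankings disagree on retesting, use drops for recoverable activity and halos for reach.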